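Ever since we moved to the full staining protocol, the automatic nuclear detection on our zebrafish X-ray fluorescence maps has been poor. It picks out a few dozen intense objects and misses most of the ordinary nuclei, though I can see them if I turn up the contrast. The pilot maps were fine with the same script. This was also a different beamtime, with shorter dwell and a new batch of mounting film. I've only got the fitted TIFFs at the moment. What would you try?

Most likely a few very bright objects are setting your automatic threshold or intensity scaling, pushing ordinary nuclei into the background. Stain precipitate is my first suspect, and the TIFFs are enough to test the detection.

1. Mask the bright objects, clip the nuclear channel near the 99th percentile of the remaining tissue pixels, and rerun. Calculate the threshold within tissue only. If the nuclei return, you have your fix for detection.
2. Check where those objects lie. Stain metal specks without matching phosphorus suggest precipitate, while particles on bare film containing unrelated elements suggest film contamination. Zinc and calcium in the eye or skin may be natural pigment. If the full protocol adds silver nitrate after an iridium intercalator, overlay those maps, since the two can precipitate together. If the specks contain both, omit silver next time and outline the tissue from other channels.
3. If detection is still ragged, address the noise from the shorter dwell. Smooth with a Gaussian of about one pixel, subtract background on a scale larger than a nucleus, and use local thresholding with watershed. Cellpose or ilastik is a good fallback.

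Check that pixel size and units match the pilot, and measure intensities on the unaltered maps, excluding any precipitate.

If the nuclear map mirrors a newly added stain, request the raw spectra and refit with all the added elements, since overlapping lines can leak between maps. Next time, filter or spin the staining solutions, though this won't stop flakes forming on the section, and scan blank film and a nuclear-stain-only section.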